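When fly cells overproducing the protein Hedgehog secrete little of it, a hasty reader blames its cholesterol anchor for sticking to membranes. Yet part of the trouble can be too little cholesterol. Maturation consumes it, insect cells cannot make it, and unfinished protein stays inside.

The yeast *Pichia* can also be misjudged as a poor producer. Diluting its culture salts inadvertently reduces the ammonium reserve, and the secreted product may be destroyed, possibly by enzymes released during starvation. Adding ammonium chloride protects it. Both cultures have ample fuel, while a less conspicuous supply sets their apparent performance.

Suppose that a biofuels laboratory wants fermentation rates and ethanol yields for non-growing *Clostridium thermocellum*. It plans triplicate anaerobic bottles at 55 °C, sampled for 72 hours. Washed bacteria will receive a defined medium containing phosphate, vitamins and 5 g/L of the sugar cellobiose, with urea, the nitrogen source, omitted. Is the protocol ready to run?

This plan also provides the fuel and takes the supporting chemistry for granted. Wherever the measured activity needs something scarce, the result describes the scarcity. Here cellobiose is the fuel and nitrogen the scarce supply. Fermentation stalls after about a day with half the sugar untouched, possibly because ammonium activates enzymes of sugar breakdown. The laboratory would underestimate what non-growing cells can do.

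The fly cells and yeast can simply be supplemented, but these bacteria would then multiply. The protocol therefore needs a different brake, and sulfur limitation works in this species. Keep the urea, omit sodium sulfate, use chlorides for other bulk sulfates, and reduce cysteine tenfold to 0.01 g/L. Let the cells double about once, then measure from the plateau. Calculate rates and yields from moles of cellobiose consumed minus half the moles of glucose released, and give rates for successive intervals, because they drop rapidly at 55 °C.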